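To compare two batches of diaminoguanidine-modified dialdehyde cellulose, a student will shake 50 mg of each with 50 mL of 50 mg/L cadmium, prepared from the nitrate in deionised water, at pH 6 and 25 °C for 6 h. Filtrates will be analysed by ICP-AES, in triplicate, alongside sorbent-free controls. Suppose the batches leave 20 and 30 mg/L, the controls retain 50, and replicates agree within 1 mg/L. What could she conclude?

Diaminoguanidine groups on the oxidised cellulose provide nitrogen donors that bind cadmium, which is then removed with the solid on filtration. Uptake per gram is the fall in concentration multiplied by the solution volume and divided by the sorbent mass.

That calculation would overstate binding if cadmium also precipitated or stuck to the vessels and filters. However, 50 mg/L is only about 0.44 mM, far too dilute for the hydroxide to precipitate at pH 6, and the controls retain the full concentration. The loss can therefore be assigned to the sorbents.

With 0.050 L and 0.050 g, the batch leaving 20 mg/L takes up 30 mg/g, or 60% of the cadmium. The batch leaving 30 mg/L takes up 20 mg/g, or 40%. The 10 mg/L gap is at least ten times the spread among replicates. She can conclude that the first batch takes up 1.5 times as much cadmium per gram in 6 h at this starting concentration, dose, pH and temperature.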